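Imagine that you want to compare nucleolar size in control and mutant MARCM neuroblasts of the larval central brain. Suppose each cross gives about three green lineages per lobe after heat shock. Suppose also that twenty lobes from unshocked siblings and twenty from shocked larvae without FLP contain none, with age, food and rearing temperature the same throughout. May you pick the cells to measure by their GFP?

Yes, you may. GFP misleads in this tissue when neuroblasts stop expressing tub-GAL80 without recombining, so that heterozygous lineages glow too. But that process needs no FLP, and it would show up in the very larvae we just described as blank. The unshocked siblings tell you that spontaneous labeling is negligible in these crosses, and the FLP-free animals tell you that heat alone isn't producing it. Keep your stocks and rearing conditions as they are, select the green neuroblasts, and measure their nucleoli.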